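Repeated injections of empty plasmid can slow a mouse tumour, even when the DNA tests negative for endotoxin. A detergent wash mostly ends this, so the effect probably comes from some bacterial leftover that the test can't see.

I find something similar in sugar analysis. Fucosidase extracted from kidney can make a fucose-free chain appear to contain fucose, probably because a stray enzyme accompanies it. Both times, the named ingredient gets credit for a property of the preparation.

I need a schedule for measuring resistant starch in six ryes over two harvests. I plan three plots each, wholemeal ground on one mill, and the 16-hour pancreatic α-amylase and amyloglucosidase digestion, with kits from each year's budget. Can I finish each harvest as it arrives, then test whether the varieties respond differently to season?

Each year would get its own supply of an extract, so any hidden difference in supply would be booked as weather. Passing kit controls might reassure me as falsely as that endotoxin test.

With wheat wholemeal, another α-amylase lot can double the result while controls and purified starch scarcely change. Flours shift unevenly, which would look just like my variety-by-season interaction. I can only suspect this in rye, and I know of no wash that would fix it.

I'll freeze the first harvest and assay both together with one lot, with reference wholemeals in each run. Then I'll repeat with a second lot. A real interaction should appear with both, and if they conflict I'll report them separately.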